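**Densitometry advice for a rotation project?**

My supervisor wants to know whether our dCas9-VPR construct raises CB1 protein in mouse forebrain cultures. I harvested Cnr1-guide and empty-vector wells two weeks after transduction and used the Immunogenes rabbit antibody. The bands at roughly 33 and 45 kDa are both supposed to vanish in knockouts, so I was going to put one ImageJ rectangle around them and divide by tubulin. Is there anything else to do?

**Best answer**

These blots arise from an antibody detecting species that can respond differently to extra transcription, even if all vanish in knockouts. Activating Cnr1 typically boosts the weak 45 kDa species two- to fivefold and leaves the dominant 33 kDa species level. Your rectangle would mostly measure unchanging signal.

Draw two rectangles and designate the upper as your main result. Using linear exposures, calculate band/tubulin and divide by the corresponding control average. Show both ratios. Findings elsewhere are inconsistent, so cross-check with a different antibody or a functional assay.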